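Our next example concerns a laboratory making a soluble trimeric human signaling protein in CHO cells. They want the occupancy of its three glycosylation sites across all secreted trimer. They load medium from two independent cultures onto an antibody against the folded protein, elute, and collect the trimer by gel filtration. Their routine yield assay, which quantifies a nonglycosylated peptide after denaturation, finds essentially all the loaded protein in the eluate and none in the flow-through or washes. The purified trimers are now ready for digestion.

Can these samples answer the question? Recall when an antibody column causes trouble. If binding depends on a fold or a glycan, the column may keep some trimers and lose others. The retained ones can be more heavily glycosylated, even far from the epitope, sometimes by 20 percentage points or more. In that situation, you would turn to tag capture and size exclusion for a representative sample.

But look at the yield. Essentially everything that went onto this column came back in the eluate. Moreover, the assay counts a peptide from denatured protein, so it would have seen misfolded or unglycosylated molecules had they slipped through. Overall occupancy equals f times the bound occupancy plus (1 − f) times the unbound occupancy, where f is the fraction captured. Here f is effectively one, and the second term vanishes. There is no reason to build a tagged construct.

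So we proceed in the ordinary way. First, run the gel filtration pool on a native gel to confirm that it is trimeric, since trimer is the population we were asked about. Second, denature and digest both preparations under the same conditions, choosing proteases that put each site on its own peptide. Third, acquire the spectra with identical settings and identify the occupied and empty forms of each peptide.

Fourth, take the signal from the occupied form and divide it by the signals from the occupied and empty forms together. Do that separately for all three sites. Fifth, compare the two cultures at each site, so that your reader can see how much production varies.

Finally, report these values as the estimates for secreted trimer, giving the purification route and the recovery alongside them. Keep the word "secreted" in that statement, because anything destroyed inside the cell never entered the medium. With that ordinary qualification, the antibody-purified samples answer the question.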